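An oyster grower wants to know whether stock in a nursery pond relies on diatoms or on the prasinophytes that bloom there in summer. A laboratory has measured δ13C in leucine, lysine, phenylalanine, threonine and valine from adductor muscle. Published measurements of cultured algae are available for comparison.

Essential amino acids pass from algae to animals with little isotopic change, so each supplies one coordinate of the source. Subtracting each sample's panel mean removes baseline shifts, leaving a pattern. Sources differing mainly in one coordinate therefore merge when it goes unmeasured. For diatoms and prasinophytes that coordinate is isoleucine, which these oysters' data lack. Lysine, by contrast, can be spared.

This rests on one culture library, so cross-validate discriminant models of the cultures with and without isoleucine, recentring each time. If the pair merges, measure isoleucine or pool them.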